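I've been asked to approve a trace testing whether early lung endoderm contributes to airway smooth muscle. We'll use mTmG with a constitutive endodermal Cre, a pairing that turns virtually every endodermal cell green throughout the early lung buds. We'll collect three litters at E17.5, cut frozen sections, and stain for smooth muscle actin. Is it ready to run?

We may end up excluding a fate because it carries no label, which makes me pause. Founders that escape marking leave unmarked offspring, so their contribution disappears from the map. After one Wnt2-CreERT2 pulse, mTmG typically labels less than a tenth as many cells as the dimmer R26R-EYFP at the same locus, and can miss capillaries despite bright proximal vessels. There I would compare reporters before excluding anything.

But that error needs a pool of unrecombined founders, and our pairing leaves essentially none. The switch is inherited, so another reporter would have practically nothing extra to reveal. I'll approve mTmG as planned, collect the three litters, and score actin-positive cells for green membranes.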